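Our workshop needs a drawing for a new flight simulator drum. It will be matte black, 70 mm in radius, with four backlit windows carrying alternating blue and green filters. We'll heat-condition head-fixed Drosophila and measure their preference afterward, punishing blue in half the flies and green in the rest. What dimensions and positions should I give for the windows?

Most people would ask about a built-in liking for one filter, but your reciprocal training takes care of that. The bigger commitment is that cutting the drum fixes the height at which a restrained animal sees its cues. Parts of the visual field that are similarly good for discrimination can be very unequal for memory. We don't know the mechanism, so neither eye anatomy nor feeding habits will tell you where to cut.

For your windows, those arguments would suggest eye level or a little below. Against black, both can give next to no color memory. The flies would still distinguish the windows and turn away from the heat, so the drum would pass your routine checks while spoiling the measurement it was built for.

Ask for windows centered 20° above the eye's equator, 40° wide and 20° high, at 90° intervals. On your drum, each is about 49 mm wide along the wall, with its lower edge 12.3 mm and its upper edge 40.4 mm above the eye. Mark eye height on the drawing as the reference. Those dimensions assume a level head, so check each fly under a scaled eyepiece with its clamp positioned as it will be in flight.

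The best angle may differ with strain and apparatus. Before machining, use black card sleeves to try centers from −20° to +30° in 10° steps, with different flies for each. Choose by heat-off preference, repeat the winner with a fresh batch, and send the workshop that height.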